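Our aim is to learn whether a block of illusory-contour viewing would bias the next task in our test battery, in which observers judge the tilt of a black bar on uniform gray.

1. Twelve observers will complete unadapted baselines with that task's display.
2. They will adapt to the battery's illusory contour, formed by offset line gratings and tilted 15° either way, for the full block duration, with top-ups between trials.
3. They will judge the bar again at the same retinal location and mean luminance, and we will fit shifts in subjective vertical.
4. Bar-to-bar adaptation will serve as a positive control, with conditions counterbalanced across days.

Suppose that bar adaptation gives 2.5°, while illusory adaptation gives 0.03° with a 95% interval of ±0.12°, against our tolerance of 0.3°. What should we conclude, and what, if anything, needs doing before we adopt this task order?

The interval for illusory adaptation runs from −0.09° to 0.15°, so even its far end is only half your tolerance. That is positive evidence that any average bias is too small to matter, provided the experiment gave a bias a fair chance to appear.

My first question is whether adaptation could have been produced and then missed. It might fade before the judgment, but you use the full block duration and top it up between trials. In the battery it will be free to decay, so I expect your test to be at least as demanding as the real sequence. It might remain at another retinal position, but you match the location. The observers or the fitting might be insensitive, but the 2.5° shift after bar adaptation shows that they readily register a tilt aftereffect. Counterbalancing across days makes it unlikely that practice or carryover concealed one.

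I also wonder about the gratings, since their real lines adapt orientation-sensitive neurons too and could reinforce or oppose the contour's effect. That would matter for a claim about how illusory contours are encoded. Here you use the battery's own stimulus, so whatever the lines contribute is already in the result, and their combined effect is what you need. Opposite tilts could cancel in a raw average, but I take your shifts to be signed relative to the adaptor, as is usual and as the positive control suggests.

Finally, the contour might produce an aftereffect on another illusory contour while transferring very little to a black bar. Your outline doesn't test that, and it doesn't need to, because the bar is what observers will see next. Even if the contour adapts them only weakly, the same should be true in the battery.

I would conclude, with good confidence, that this block does not bias mean tilt judgments in your bar task by as much as 0.3° under these conditions. Nothing further needs doing, so go ahead and adopt the task order.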